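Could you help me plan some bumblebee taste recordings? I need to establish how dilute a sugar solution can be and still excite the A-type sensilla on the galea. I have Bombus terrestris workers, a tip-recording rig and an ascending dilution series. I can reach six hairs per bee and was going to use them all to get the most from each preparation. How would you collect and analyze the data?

The most important change is to use just the three hairs nearest the tip in every bee. The next three fire more to water, with spikes you cannot separate from the main sugar neuron's. Solutes suppress that firing, so a blank or an additive position term can overcorrect by nearly the whole water response.

1. Before testing your sugar, check all six positions with water, since the pattern has little independent confirmation. Use lactose, which does not stimulate, to see how the remaining background changes with concentration. Then fix your positions.
2. Give hairs 1–3 demineralized water followed by your series, leaving at least three minutes between contacts.
3. Count from 0.1 to 1.1 seconds after the contact artifact. Keep bursts with 5–10 ms intervals, but remove the extra spike in doublets under 2.5 ms, because another neuron produces it.
4. Model the counts with concentration as a factor and random intercepts for bee and hair within bee.
5. Report the weakest solution significantly exceeding water after multiplicity correction, plus the next dilution down.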